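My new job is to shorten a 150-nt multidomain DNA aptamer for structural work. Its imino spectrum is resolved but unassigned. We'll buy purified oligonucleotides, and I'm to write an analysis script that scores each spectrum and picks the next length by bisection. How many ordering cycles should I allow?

Bisection discards everything shorter than a failure. That's unsafe whenever a retained scrap can suppress the rest. A beta-spectrin fragment that barely binds its partner binds strongly after losing one additional helix, which probably masked the site.

An orphaned DNA strand could similarly spoil my core by mispairing, sending the script towards long constructs for good.

In RNA, native folding can recover with further shortening, and depend on one or two terminal nucleotides that prediction and probing miss. For DNA that's only my suspicion, so I'll allow at least three orders to check: a complete 10-nt ladder, asymmetric cuts reaching beyond failures, and single-nucleotide steps wherever neighbours differ. Recovery should appear as returning native peaks. The script must score every fragment for extra and absent signals before choosing the shortest that preserves the core.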